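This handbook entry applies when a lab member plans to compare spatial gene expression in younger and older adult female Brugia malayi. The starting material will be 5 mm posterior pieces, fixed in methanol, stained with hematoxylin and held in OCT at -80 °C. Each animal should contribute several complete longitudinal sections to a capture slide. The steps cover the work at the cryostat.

1. Prepare a flattened OCT bed on the chuck. Merely aligning the original block can leave whole sections hard to get, probably because the worm is tilted.
2. Re-embed the frozen piece on this bed, cover with OCT and freeze. This makes intact longitudinal sections easier to cut, a benefit seen in routine handling but not quantified. Do not skip it to protect RNA, whose integrity stays about the same in these fixed worms.
3. Cut at 8 µm. Expect fewer than 20 sections, so collect from the first appearance of tissue, placing them without overlapping their OCT.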